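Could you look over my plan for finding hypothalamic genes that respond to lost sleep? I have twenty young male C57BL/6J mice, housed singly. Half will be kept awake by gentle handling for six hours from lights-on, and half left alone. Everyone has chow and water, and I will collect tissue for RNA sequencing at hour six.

First measure spillage-corrected intake, and compare each mouse's final weight with its collection-time average from two baseline days. Handled mice can lose about 5% despite available chow, so your genes could reflect hunger. Laboratories' results are mixed, so check yours.

If weight falls, pair-feeding is insufficient, because equal meals can leave unequal deficits. Add mice fasted for those six hours but allowed to sleep, or supplement deprived mice alongside diet-matched controls. Changes that fasting reproduces may be metabolic.

If intake rises, match it or remove both groups' food. Keep weighing, since extra eating cannot exclude a deficit.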